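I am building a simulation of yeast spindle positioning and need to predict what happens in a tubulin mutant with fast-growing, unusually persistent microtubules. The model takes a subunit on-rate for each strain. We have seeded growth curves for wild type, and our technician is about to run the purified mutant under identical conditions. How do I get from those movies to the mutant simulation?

Your prediction depends on measurable growth, and identical conditions may drive this mutant to assemble away from seeds. Have your technician first titrate it pure, reaching well under wild type's growth threshold. Regress speed on concentration for each protein, even if their usable ranges never meet, and multiply your model's wild-type on-rate by the mutant-to-wild-type slope ratio. Failing any usable concentration, compare a 1:1 blend with wild type at equal totals, confirming that the wild-type half cannot grow unaided. That sparsely tested fallback shows whether the mutant contributes, but cannot supply your pure-mutant parameter.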